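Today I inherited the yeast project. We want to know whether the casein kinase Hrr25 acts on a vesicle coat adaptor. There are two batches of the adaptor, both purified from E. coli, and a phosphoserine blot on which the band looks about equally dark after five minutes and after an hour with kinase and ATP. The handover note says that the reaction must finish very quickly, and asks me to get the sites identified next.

A band like this is the sum of all the phosphate the antibody recognises, whether it was attached in our tube or during expression. E. coli kinases can modify a eukaryotic protein on serine, threonine and tyrosine, with no need for it to have a kinase domain. So the flat time course could mean a fast reaction, no reaction, or a small increase buried under old phosphate.

Above all, I need the starting level. I'll choose one batch and stay with it, since the two may differ, especially if only one had phosphatase inhibitors. An untreated aliquot goes on a blot and off for mass spectrometry, with all three residues allowed as sites. If there are several bands, each gets examined, including the fastest. There is little evidence on how common this is, so I may find nothing, in which case routine controls will do.

Could I just strip the protein first? I can't count on that. Alkaline phosphatases may not touch the signal, and lambda may only weaken it, so a stubborn band wouldn't let me blame the antibody. Any stripped material would need its own measurement, and I'd have to remove or inhibit the phosphatase before Hrr25 went in.

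For the assay I'd prefer gamma-labelled radioactive ATP, which shows only fresh transfer. My controls will omit adaptor, omit kinase and substitute inactive kinase. If I'm stuck with blots, I'll stay below saturation, divide each phospho-signal by the adaptor in that lane, and subtract the no-kinase ratio from the complete-reaction ratio. I'll believe a gain only if it repeats and requires ATP and active Hrr25.

Then I'll submit reacted and untreated aliquots together. Hrr25 gets credit for sites that emerge or rise, and I'll check that mutating them cuts new labelling. Uncovered regions stay unknown, and bacterial sites may mean nothing in yeast, however good the motif looks.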